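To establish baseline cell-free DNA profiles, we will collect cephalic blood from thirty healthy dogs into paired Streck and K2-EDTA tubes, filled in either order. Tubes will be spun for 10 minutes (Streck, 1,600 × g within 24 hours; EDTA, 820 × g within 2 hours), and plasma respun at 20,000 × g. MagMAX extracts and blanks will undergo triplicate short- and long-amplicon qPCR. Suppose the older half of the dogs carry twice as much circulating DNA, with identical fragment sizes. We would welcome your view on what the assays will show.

Your draw order could matter if additive carryover or the needle puncture released long cellular DNA. However, both tubes use EDTA anticoagulation, and traces of Streck preservative should not lyse cells. A skin plug or dislodged cells should pellet during spinning. To obscure a twofold difference, released DNA would have to rival the circulating amount, which is unlikely with clean cephalic draws, and tube order has no reason to track age.

The preservative could also reduce recovery by keeping DNA associated with protein, but the proteinase K step in the MagMAX protocol for Streck plasma addresses that. EDTA, which could otherwise bind PCR magnesium, is removed during bead washing. The gentler EDTA spin leaves more platelets and perhaps some leukocytes, but the 20,000 × g spin clears them while leaving nucleosomal DNA suspended. Both holding times are comfortably within the tubes' limits.

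You should therefore see about twice the concentration in older dogs with both amplicons, meaning amplification roughly one cycle earlier and an unchanged long-to-short ratio. The long target will read lower in both groups because fewer fragments span it. Paired tubes should agree closely whichever was filled first, with blanks negative or far later than the samples.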